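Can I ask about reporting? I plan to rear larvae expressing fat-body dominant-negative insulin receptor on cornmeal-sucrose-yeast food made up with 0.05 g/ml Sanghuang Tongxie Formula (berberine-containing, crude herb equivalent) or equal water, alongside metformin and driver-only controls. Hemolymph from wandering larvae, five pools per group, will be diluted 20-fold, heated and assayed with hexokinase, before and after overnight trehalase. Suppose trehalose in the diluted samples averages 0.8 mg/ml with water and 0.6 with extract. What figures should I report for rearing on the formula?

Let's first undo the dilution. Multiplying by 20, we get 16 mg/ml with water and 12 mg/ml with extract. At 342 g/mol, those are about 47 and 35 mM, which are plausible for larval hemolymph.

Could anything run out? Our higher sample contains 2.3 mM trehalose, yielding 4.7 mM glucose. With, say, 5 µl in 200 µl of reagent, we have roughly 0.12 mM glucose against about 1 mM each of ATP and NAD, so there is ample room at ordinary volumes within the standard curve. Overnight digestion is generous for that much trehalose, and heating stops the larva's own enzyme from consuming it beforehand.

What about berberine, which absorbs near 340 nm? Even a generous 10 µM in hemolymph becomes 0.5 µM after our dilution, and less in the assay. That contributes about 0.01 absorbance units at most, against a signal of several tenths, and it cancels in the before-and-after subtraction.

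Bitter food might also reduce feeding. That could contribute to the mechanism, but it would still be an effect of rearing on the formula, and collecting wandering larvae keeps our stages comparable.

So we report hemolymph trehalose of 12 mg/ml with the formula versus 16 mg/ml with water, a fall of 4 mg/ml (about 12 mM), or 25%. We give the spread across the five pools per group, state the dose as 0.05 g crude herb equivalent per ml of food, and show the metformin and driver-only values alongside.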